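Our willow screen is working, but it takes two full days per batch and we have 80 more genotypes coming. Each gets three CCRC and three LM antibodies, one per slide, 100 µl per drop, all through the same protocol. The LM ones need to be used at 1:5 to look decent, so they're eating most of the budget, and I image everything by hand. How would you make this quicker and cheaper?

My first move would be to put the antibodies on multiwell slides and shrink the drops. I would also check the secondary, because LM antibodies are rat and CCRC antibodies are mouse. If the same protocol means anti-mouse for everything, weak cross-reaction could explain why you need 1:5. So could the 500 mM NaCl in many CCRC buffers, which can weaken LM binding. Ordinary PBS or TBS is fine.

1. Run one pilot with the LM antibodies at 1:5, 1:10, 1:20 and 1:50, using an anti-rat that recognises both IgG and IgM. If your buffer is high in salt, run a parallel series with 100 mM NaCl in the washes and secondary dilution, since not every antibody will benefit. Include no-primary controls in both. Choose the most dilute that keeps the pattern clear. If the secondary and salt are already right, 1:5 may simply be what they need, although overnight incubation at 4 °C often allows further dilution.
2. Use adhesive-coated, eight-well PTFE-printed slides, with one genotype per slide, six antibody wells and two no-primary controls. About 15 to 20 µl covers a small well, so 480 slides become 80 and antibody use falls at least fivefold. If lower salt helps, give the LM antibodies their own slides and washes, with two genotypes per slide, and keep the CCRC buffer as it is. Hydrophobic pen rings work for larger sections. Keep slides in a humid box, and aspirate and rinse wells individually before any shared wash to prevent carryover.
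3. Fit the labeling into one day, with 30 minutes of blocking, 90 minutes of primary and 60 minutes of secondary, and three 5-minute washes after each antibody. Batches of about 20 slides would finish the job in four runs. If overnight primary saves much antibody, start each batch in the late afternoon instead.
4. Borrow a slide scanner or a microscope with a motorised stage. Consistent well positions let you reuse a position list with autofocus at 10× or 20×. Fix the exposure for each antibody, measure with a Fiji macro, and save manual imaging for interesting lines.

Before switching, compare the old and new methods on three or four genotypes you have already scored. If the LM signal changes, relabel the earlier genotypes before pooling results. Include one reference genotype in every batch and randomise the rest, so that batch effects don't look genetic. Order enough of each antibody from a single lot to finish the screen.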